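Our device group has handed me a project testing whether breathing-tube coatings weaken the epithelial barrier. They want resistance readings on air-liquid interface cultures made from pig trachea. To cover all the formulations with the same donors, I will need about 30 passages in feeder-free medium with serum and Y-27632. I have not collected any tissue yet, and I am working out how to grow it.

I need to choose the expansion oxygen before collecting anything. Pig cells from farther down the airway, grown this long at 21% O₂, nearly always shed from the membrane within roughly two weeks of air exposure. They look normal beforehand, and changing oxygen at differentiation does not help. If tracheal cells behave likewise, I could blame a coating for a barrier that was already going to fail.

My default will be 2% O₂ from isolation through the last passage, with 10 µM Y-27632. I will then seed at 200,000 cells/cm², remove the upper medium at confluence, and differentiate in ambient oxygen without withdrawing the inhibitor.

Applying this to trachea is reasonable but untested, and even the lower-airway evidence is sparse. I will therefore split each isolate and carry a portion at 21% too. At the working passage, both get identical differentiation conditions and at least three weeks of readings, with blank ohms subtracted before multiplying by area. Coating tests can begin once untreated inserts hold their resistance and show cilia and mucins.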